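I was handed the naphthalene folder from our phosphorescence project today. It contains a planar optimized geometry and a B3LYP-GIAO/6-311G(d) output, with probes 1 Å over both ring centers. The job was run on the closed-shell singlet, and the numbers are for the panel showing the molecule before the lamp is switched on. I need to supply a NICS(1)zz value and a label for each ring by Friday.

An acene, phosphorescence and B3LYP together make me ask which state I am describing. For T1, unrestricted B3LYP can overshoot toward antiaromaticity by a few tens of ppm, even when the spin looks clean. I would then want CASSCF with the whole π space, or at least UHF alongside it.

But this panel shows the unexcited molecule, and the output is for the closed-shell singlet. No triplet enters the calculation, so I can use the existing job.

I will first make sure that z is normal to the molecular plane in the printed orientation. Then I will read σzz for each probe and change its sign. The two rings are equivalent, so their values should coincide. If they don't, I will recheck the probe coordinates.

A clearly negative result means aromatic, and I expect something in the neighborhood of ground-state benzene, which is about −27 ppm. I will report the values unadjusted, with a caption specifying S0 and the level of theory. Nothing more needs to go into the queue.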